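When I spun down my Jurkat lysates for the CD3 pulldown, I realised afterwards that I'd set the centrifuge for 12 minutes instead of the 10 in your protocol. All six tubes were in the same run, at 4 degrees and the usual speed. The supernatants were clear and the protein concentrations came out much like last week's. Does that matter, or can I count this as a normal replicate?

Yes, count it as a normal replicate. That spin only pellets nuclei and debris, and two extra minutes at 4 degrees and the usual speed won't meaningfully change how much solubilised CD3 stays in the supernatant. All six tubes were treated alike, and the clear supernatants and usual protein concentrations are just what you'd want. Note the 12 minutes in your notebook and carry on with the pulldown.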